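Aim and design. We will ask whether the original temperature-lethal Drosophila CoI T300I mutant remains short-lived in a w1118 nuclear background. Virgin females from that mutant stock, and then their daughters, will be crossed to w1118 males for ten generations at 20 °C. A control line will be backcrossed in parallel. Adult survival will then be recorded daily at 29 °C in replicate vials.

Validation and analysis. T300I loses its lethality when it is remade in mtDNA encoding proline at CoIII 109 in place of leucine, and w1118 can carry proline. In our crosses, however, w1118 contributes only fathers. The mothers transmit the whole original mitochondrial genome, including leucine 109, so the males' mtDNA has no bearing on the result and will not be genotyped. We will confirm T300I in the final line as usual, plot survival curves, and compare mutants with the backcrossed controls, allowing for variation among vials.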